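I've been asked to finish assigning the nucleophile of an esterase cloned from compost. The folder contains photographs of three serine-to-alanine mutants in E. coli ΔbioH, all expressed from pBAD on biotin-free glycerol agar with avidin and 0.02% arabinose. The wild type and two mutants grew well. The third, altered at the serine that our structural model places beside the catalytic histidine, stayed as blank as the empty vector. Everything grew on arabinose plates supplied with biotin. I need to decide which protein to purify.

Does the arabinose undermine this choice? It causes trouble when a badly damaged esterase is made in such quantity that it covers the cell's tiny biotin requirement. If all three mutants had grown, I would have restreaked them on glycerol without inducer, checked that the wild type still complemented, and looked for one that depended on induction.

But the predicted nucleophile mutant fails even with inducer, so overproduction has plainly not rescued it. Lowering expression has no hidden defect to uncover in that construct. Its growth with biotin argues against general toxicity, and the healthy wild type shows that inducing this esterase does not in itself block biotin-free growth.

I'll take the ordinary reading and purify the third mutant alongside the wild type. A blank streak could still mean an unstable protein, so I'll check solubility and folding, then compare substrate cleavage at 3, 10, 30 and 100 nM enzyme. If the mutant is folded and has little or no activity, I'll report that serine as the likely nucleophile.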